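Who else answers when you call a marker's name? Geneticists use Cdh5-CreERT2 to remove genes from the lining of mouse blood vessels. In skin, the cells sheathing nerves express Cdh5 as well, so they lose the gene too, and vessels may get credit for a nerve defect.

Or take Aldh1l1-CreERT2, famous for targeting astrocytes in the brain. Look in the tongue and you find it working in Schwann cells, inside nerves you thought were untouched. Both markers seemed exclusive until someone searched another tissue.

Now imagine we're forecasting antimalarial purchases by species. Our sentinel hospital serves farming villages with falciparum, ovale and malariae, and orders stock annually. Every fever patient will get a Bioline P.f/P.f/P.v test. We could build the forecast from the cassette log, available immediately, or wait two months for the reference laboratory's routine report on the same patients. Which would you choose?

The log takes a marker's name on trust in a mixed population, so whatever shares the marker joins the wrong total. Think of the falciparum pLDH line as our genetic driver, and ovale and malariae as those overlooked nerve-sheathing cells. That line alone can be their commonest result. We would overestimate falciparum and buy too little of the relapse prevention that ovale patients may need.

So wait for the report, making sure that it rests on species PCR or expert microscopy of pretreatment blood. Meanwhile, treat promptly, covering falciparum, but log that lone line as "malaria positive, species unresolved". Don't even pencil it in as falciparum. Evidence from different laboratories is mixed, so check the log against the report, species by species, and order from the confirmed counts.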